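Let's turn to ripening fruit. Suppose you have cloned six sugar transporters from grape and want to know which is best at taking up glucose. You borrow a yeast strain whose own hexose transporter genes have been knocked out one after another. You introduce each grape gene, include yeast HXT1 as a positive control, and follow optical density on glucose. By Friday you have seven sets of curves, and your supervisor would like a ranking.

You'll be tempted to say that anything matching HXT1 is an excellent transporter. But think about what that yeast has been through. All those rounds of engineering may have left damage unrelated to uptake. Once sugar enters as fast as the damaged cell can use it, a better transporter buys you nothing, and good and middling genes finish together.

So ask for the ancestor, the yeast with nothing deleted. Grow it in the same medium as your HXT1 and empty-vector strains. Plot the natural log of OD against time, take the exponential slopes, and divide the HXT1 slope by the ancestor's.

Don't demand a ratio of one. Plasmids cost something, and a single transporter may not replace a family. But if you're far below it, and unlike transporters are tied, distrust the host. Remake just the deletions you need in healthy yeast with Cas9, lose the guide plasmids, check the ratio again, and rerun all six.

And if the borrowed strain recovers well and tells strong from weak? Then keep it, and give your supervisor the ranking.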